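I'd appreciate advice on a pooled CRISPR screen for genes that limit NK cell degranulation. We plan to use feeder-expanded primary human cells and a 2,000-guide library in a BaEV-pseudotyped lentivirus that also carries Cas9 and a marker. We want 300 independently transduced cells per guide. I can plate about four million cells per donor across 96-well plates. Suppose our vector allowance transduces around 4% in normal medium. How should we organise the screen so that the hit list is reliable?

Transduce for 24 hours in medium brought to 3 centipoise (cP) with methylcellulose, because your hit list depends first on library coverage. You need 600,000 independently transduced cells, and 4% of four million is only 160,000. Growing those cells afterwards cannot restore missing guides.

Even a fivefold larger vector allowance would give only about twice as many. Thickening typically multiplies BaEV transduction by roughly five to eight, which would put you above your target, and it works with Cas9 cargo. It has no detectable effect on survival or killing. Skip commercial enhancers, as most are weaker and they offer nothing in combination with it.

1. Start from 56 kDa methylcellulose, made up at 3% in IMDM. Obtain the percentage for 3 cP from the literature for that grade, or by capillary viscometry at 37°C, using cP ≈ 0.69 × sample time / water time. Going beyond 3 cP reduces the benefit.
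2. Work out the stock addition as total volume × required percentage / 3, with cell suspension and vector included in the total.
3. Pilot a few non-saturating doses on one donor's NK cells, with and without thickening. Do not dose from HEK293T titres, which underestimate this envelope's activity.
4. Use 100,000 cells, expanded for seven days, in each 200 µL well with IL-2 at 100 U/mL. After 24 hours, wash with warm medium and restart expansion.
5. Count live marker-positive cells on day nine, since earlier readings would inflate your coverage estimate. If there is no increase, verify viscosity and try adjacent concentrations.
6. Choose a dose giving about 20–30% positive cells, so that most carry a single guide, and confirm it in your other donors.

The gain has not been established in larger vessels, so scale up by adding wells. Run forty per donor, pool them after washing, and carry at least 600,000 transduced cells through every passage into the degranulation sort.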